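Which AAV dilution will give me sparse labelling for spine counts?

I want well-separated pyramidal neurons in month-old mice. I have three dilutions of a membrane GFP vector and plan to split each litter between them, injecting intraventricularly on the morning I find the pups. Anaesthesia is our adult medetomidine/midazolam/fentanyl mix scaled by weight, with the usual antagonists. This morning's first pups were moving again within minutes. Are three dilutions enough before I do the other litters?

Three is a reasonable start, but your schedule will probably leave no brains to compare. Mice given that mixture before about 48 hours of age typically come round, then die 12-24 hours later. Call your vet now about today's pups and arrange overnight observation.

Hold the other litters until 48-72 hours after their latest possible birth time. Since that cutoff is only roughly known, confirm that a few treated pups do as well as untreated siblings for a full day. Then compare dilutions at that age, because age also affects spread.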